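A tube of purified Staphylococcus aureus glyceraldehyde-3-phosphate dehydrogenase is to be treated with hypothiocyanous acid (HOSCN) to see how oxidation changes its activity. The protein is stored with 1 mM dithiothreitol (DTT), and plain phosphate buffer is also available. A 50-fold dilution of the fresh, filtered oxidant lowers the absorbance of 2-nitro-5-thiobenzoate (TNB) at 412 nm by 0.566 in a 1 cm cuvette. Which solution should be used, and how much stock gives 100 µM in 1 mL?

Exchange the protein into the thiol-free phosphate buffer. Each HOSCN oxidizes two thiols, and each DTT supplies two, so 1 mM DTT could consume the intended dose ten times over.

Choosing by composition can fail when the readout is bacterial growth. *S. aureus* COL stalls in rich LB at doses that barely affect it in thiol-poor, supplemented RPMI, perhaps because of other ingredients or altered cell tolerance. This tube holds purified protein, with neither living cells nor culture medium, so the ordinary chemical argument applies.

The dose follows from the same stoichiometry. Absorbance is proportional to concentration, so the TNB lost in a 1 cm path is ΔA412 / 14,150 mol/L. Two TNB molecules disappear per HOSCN, so halve that value and correct for dilution:

HOSCN = 0.566 × 50 / (2 × 14,150) = 0.0010 M.

The required volume is therefore 100 µM × 1 mL / 1,000 µM, or 100 µL. Add it to 900 µL of exchanged protein, and compare activity with a sample given buffer instead.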